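Comparing something with its absence measures everything it brings to an experiment, including effects that an inert substitute would share.

Consider the carrier proteins that pass ubiquitin to a ligase. With a shortened form of the ligase HUWE1, product can appear when a carrier is added and vanish when it is omitted, even though that carrier cannot hold ubiquitin. The mechanism is unknown. Omission removes presence and chemistry together, so a disabled carrier is needed to distinguish them.

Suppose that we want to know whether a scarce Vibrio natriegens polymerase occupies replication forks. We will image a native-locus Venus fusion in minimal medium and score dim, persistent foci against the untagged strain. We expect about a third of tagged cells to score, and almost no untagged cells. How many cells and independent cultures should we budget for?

Sample size depends on the contrast, and this contrast removes the fluorophore along with the polymerase. The untagged strain corresponds to the reaction without carrier, and unfused Venus to the disabled carrier. In E. coli, unfused Venus can yield persistent foci at fork-like positions in around 30% of cells. If that happens here, a small experiment would confidently report binding that might not exist. Results vary between laboratories, so it must be measured.

Begin with a pilot including Venus alone, under the polymerase's transcription and translation signals. Choose the number of cultures from the fusion's excess over this strain and the variation between cultures. That variation can be several percentage points, and counting more cells per culture will not remove it. Budget also for non-replicating samples, to test replication dependence, and for subunits of known stoichiometry, to establish how few bound copies you could detect.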